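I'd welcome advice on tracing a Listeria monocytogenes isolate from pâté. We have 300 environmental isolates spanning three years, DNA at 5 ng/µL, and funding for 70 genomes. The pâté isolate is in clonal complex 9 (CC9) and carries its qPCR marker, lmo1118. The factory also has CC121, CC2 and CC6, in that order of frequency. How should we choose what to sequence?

Any shortlist will use a small feature as a proxy for overall kinship, and relatives that happen to lack the feature will look like strangers. People culturing worms meet this when they rely on endotoxin tests to reveal bacteria: mycoplasma have no lipopolysaccharide, so they go unnoticed.

For you the tempting proxy is lmo1118. Shortlisting only its carriers could make the strain seem more recent or more confined than it is, because the gene can be absent from virtually identical members of one clone. Its presence in the pâté isolate is no guarantee, and the loss rate must be measured locally.

Remove isolates only by showing that they belong to another complex. First run known positives and negatives at a consistent input, say 10 ng, and put each cycle threshold cutoff just above the early true positives. Published cutoffs can admit signals from the wrong complex. Keep the CC9 positives, then test the negatives for CC121, CC2 and CC6 in turn, dropping only clear positives. Confirm the species of the leftovers, including those with intermediate signals, and reserve sequencing for them. Spread the remaining genomes over CC9 positives from different places and dates, and judge matches by genome-wide distance to the pâté isolate.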